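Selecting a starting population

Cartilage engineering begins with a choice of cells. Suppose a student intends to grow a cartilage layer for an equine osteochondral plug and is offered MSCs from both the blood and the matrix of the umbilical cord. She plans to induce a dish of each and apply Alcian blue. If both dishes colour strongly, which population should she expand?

Two blue dishes do not settle the choice. Both equine sources stain in monolayer, but in 3D cord blood cells produce abundant cartilage matrix and cord matrix cells produce little. She should note where the dye sits, expecting it outside cord blood cells and inside cord matrix cells. She should then grow both in collagen sponges for 28 days, with and without 50 ng/ml BMP-2 plus 10 ng/ml TGF-β1, and assess safranin O staining and type II collagen. The population to expand is the one that builds more cartilage matrix in the sponges.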